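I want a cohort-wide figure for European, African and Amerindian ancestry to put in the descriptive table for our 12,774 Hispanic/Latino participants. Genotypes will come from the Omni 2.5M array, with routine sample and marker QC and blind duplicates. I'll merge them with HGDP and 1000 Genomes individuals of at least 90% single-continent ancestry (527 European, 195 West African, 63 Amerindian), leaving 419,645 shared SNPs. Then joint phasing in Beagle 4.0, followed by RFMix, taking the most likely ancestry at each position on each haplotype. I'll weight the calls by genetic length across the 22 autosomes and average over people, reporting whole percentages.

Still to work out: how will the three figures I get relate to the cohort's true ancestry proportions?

Picture a stretch of Amerindian chromosome going through your pipeline. Its sequence doesn't change while the DNA waits or is genotyped, so what matters is whether it stays recognisable. After the merge it still carries roughly 120 markers per centimorgan. With admixture about 10 to 20 generations ago, it is typically several centimorgans long or more, so it arrives with hundreds of markers. Phasing may switch it onto the other homologue partway along, but you sum over both copies, so that costs very little.

Its most vulnerable moment comes when RFMix compares it with only 126 Amerindian haplotypes, against 1,054 European ones. If its source population is poorly represented, it could be called European, and taking the most likely call would make that loss systematic. However, continental differences are large, and Indigenous American populations share much of their drift and have relatively low haplotype diversity, so even an imperfect relative usually beats a European match. Errors should concentrate in short tracts and at boundaries. If the true Amerindian share were 30%, a five-point shortfall would require a net loss of one sixth of that ancestry. A few percent is more plausible, which is roughly one point.

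The stretch could also meet mislabelled references, since your 90% threshold admits some European sequence into the Amerindian panel. That could draw European segments the other way, but at any locus those few haplotypes are heavily outnumbered by properly labelled European ones, so the effect should be small.

Your three figures should therefore be close to the cohort's true autosomal proportions, within roughly one or two percentage points, with any shortfall most likely in the Amerindian figure. That is adequate for a descriptive table. Go ahead as planned, label them as mean estimated autosomal ancestry, and name the reference panels in a footnote.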